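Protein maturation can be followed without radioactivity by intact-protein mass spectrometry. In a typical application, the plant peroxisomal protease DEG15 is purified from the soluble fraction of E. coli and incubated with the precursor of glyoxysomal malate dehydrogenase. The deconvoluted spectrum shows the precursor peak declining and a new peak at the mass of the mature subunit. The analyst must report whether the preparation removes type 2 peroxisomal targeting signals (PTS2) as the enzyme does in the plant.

The report must wait for two more substrates, the precursors of thiolase and glyoxysomal citrate synthase. The malate dehydrogenase junction is so susceptible that even an unrelated cysteine endopeptidase cuts it correctly, as does DEG15 acting as a general protease. Since these reactions give the same product, no improvement in mass accuracy can distinguish them.

1. Prepare all three precursors, keeping malate dehydrogenase merely as an indicator of proteolysis. Clear aggregates at 50,000 × g for 20 minutes.
2. Purify the enzyme on the day of use and inspect it on a gel. It degrades overnight at 4°C, and fragments reappear after size exclusion.
3. Combine 10 µL of enzyme with 10 µL of substrate, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Incubate at 30°C for three hours and overnight, then desalt for analysis.
4. Run buffer-only and inactive-enzyme controls alongside mature standards. Where available, use plant-derived DEG15 dimer, the processing form, to confirm cleavability and set thresholds.
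5. Separately, incubate the enzyme with 0.13% β-casein at 30°C, sampling at 0, 4 and 24 hours. Digestion indicates general protease activity.
6. Accept the preparation only if both thiolase and citrate synthase give discrete mature products absent from the negative controls. Weaker processing with chelators adds support.

Soluble bacterial DEG15 may fail every time, even with calcium and calmodulin, perhaps because it folds incompletely. In that event, keep the standard and test the construct, with its targeting signal intact, in a deg15 knockout plant. Immunoblot for both forms of thiolase and malate dehydrogenase, whose maturation in plants does require DEG15, and confirm that any inactive variant accumulates as protein.

The evidence comes from one bacterial system, and these conditions are not proven to support native processing. Validate them with plant enzyme before routine use.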